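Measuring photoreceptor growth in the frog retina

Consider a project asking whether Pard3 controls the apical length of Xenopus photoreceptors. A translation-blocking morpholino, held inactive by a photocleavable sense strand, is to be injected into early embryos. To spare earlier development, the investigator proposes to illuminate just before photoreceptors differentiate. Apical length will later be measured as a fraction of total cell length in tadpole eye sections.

The time of illumination needs testing before the main experiment. In zebrafish, where photoreceptors start to differentiate at about 52 hours post fertilization (hpf), uncaging a pard3 morpholino at 30 hpf lowers the apical fraction by more than half and costs about half the rods. Uncaging from around 42 hpf has little or no effect at 4 days, though support for this goes no further than anecdote.

The protein may need longer to disappear, pigment may screen older eyes from UV, or early knockdown may act on progenitors. No required lead time is established even in fish, so the frog schedule must come from a direct check.

1. Choose two stages, one well ahead of differentiation and one nearer to it. The corresponding zebrafish choices are 30 and 42 hpf.
2. Irradiate at each stage, with and without pigment suppression. Take the zebrafish exposure of at least 20 minutes as a starting point, and check that the embryos tolerate it.
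3. Keep injected, unirradiated siblings, since caging may leak over several days.
4. Stain all groups for Pard3 at two intervals. Use 10 and 22 hours after irradiation initially, adjusting for the pace of frog development, and raise the remaining embryos for morphology.
5. Interpret the pattern. Slow loss at both stages supports a long lead. Loss after late irradiation only in unpigmented embryos calls for better light delivery. Prompt loss at both stages, with a phenotype only after early irradiation, points to an earlier developmental role.
6. If loss is slow, try a series of stages, equivalent to 24, 30, 36 and 42 hpf in fish, and take the latest that works. The benefit of this refinement is unproven.

Adopt a schedule that depletes Pard3 while preserving retinal layers and enough photoreceptors to score. Until depletion is confirmed, treat normal tadpole photoreceptors as inconclusive.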